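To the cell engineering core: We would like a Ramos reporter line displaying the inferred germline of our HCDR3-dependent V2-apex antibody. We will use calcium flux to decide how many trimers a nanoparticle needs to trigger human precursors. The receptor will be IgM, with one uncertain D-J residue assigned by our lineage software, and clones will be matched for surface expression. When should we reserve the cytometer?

The date depends on the receptor, because you are setting a threshold for a whole population from one member's reconstructed past. Where each member arises through a separate random event, that one can be atypical, and the threshold inherits the difference.

Your software estimates the junction made in a single ancestral cell. Trimming, nucleotide addition and the J segment may usually put something else there. If its call binds better than the usual residue, you could settle on too few trimers per particle. We can't tell the direction or size of the error beforehand.

Please hold the reservation until you have found which residue is commonest across people. Use several unexposed donors and very deep heavy-chain data, since these precursors can be rarer than one in a million sequences. Match your D motif through the J-encoded end of HCDR3, preserving the spacing and accepting anything at the uncertain site. Count clonotypes once per donor, and take the top residue, even if neither the mature antibody nor the D gene has it. Once you've confirmed that it recurs across donors, send us that sequence, and we'll schedule the line and the cytometer together.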